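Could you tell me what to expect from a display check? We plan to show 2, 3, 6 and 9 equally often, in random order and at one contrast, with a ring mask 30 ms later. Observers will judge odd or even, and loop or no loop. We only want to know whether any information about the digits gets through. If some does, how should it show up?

Look for accuracy above 50% in either judgement, though first consider that your items could differ in visibility. When something incidental feeds a score, the score can credit an ability that isn't there. If rings hide 6 and 9 best, observers could answer "loop" whenever they see nothing. That would probably lift the loop judgement above parity and suggest that shape is processed sooner.

That mistake requires you to interpret the gap between judgements, and you are asking only whether anything survives. Seeing nothing can be a clue only if some digits get through more often than others, which already answers your question. If nothing survives, no guessing habit can beat chance.

Keep the single contrast, and test each judgement against 50%, allowing for the two tests. Reliable success in either shows leakage. Otherwise, report how much your confidence intervals leave possible.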